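Staining fat droplets in the larval fly gut is meant to reveal lipid trapped when export is blocked. Inhibiting the trafficking protein dynamin fills the gut cells with droplets in about six hours. After a day they are much reduced, possibly because uptake fails too, and the block can appear ineffective.

Microbiologists identifying the brown pigment pyomelanin look for its precursor, homogentisate. This can be plentiful at the first tinge of colour and nearly absent from a dark culture, probably because it oxidises quickly. A late extract may suggest the wrong pathway.

In both cases, the process continues after producing the evidence, and its later stages remove that evidence.

**Worked case**

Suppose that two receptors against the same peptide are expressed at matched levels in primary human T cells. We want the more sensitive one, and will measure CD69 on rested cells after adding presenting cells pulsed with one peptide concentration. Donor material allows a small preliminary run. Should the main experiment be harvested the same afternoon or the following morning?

Adding presenting cells starts the clock, as inhibiting dynamin does. The perishable evidence, corresponding to droplets or precursor, is the gap between the receptors. Here the marker itself needn't disappear, since the gap also closes if the stronger response levels off while the weaker rises. A bright morning signal would therefore be no reassurance, and the poorer receptor might be chosen.

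Prefer the afternoon. In Jurkat cells, receptors roughly tenfold apart in early sensitivity can look equal overnight at a dose that distinguishes them at four hours. Primary cells may keep a different pace, so use the preliminary run to sample 2, 4, 6 and 20 hours. Choose a time when the stronger response is above background and still rising, provisionally four hours, and stop the vehicle and anti-CD3 controls at that time too.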